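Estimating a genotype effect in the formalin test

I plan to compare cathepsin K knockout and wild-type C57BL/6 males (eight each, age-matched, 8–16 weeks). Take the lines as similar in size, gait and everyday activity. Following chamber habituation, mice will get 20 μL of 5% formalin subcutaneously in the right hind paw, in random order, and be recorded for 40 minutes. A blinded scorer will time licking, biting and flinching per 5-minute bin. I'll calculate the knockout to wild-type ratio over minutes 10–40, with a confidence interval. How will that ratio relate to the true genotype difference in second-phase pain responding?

Let's imagine that the ratio turns out wrong even though randomisation and blinding went perfectly. We would look first at the step from pain to movement, because a blinded scorer faithfully records less licking whether the mouse hurts less or simply moves less. Cathepsin K loss impairs bone resorption, so a motor explanation is worth considering. However, to produce a drop of, say, 30%, we would need a substantial difficulty in reaching or shaking the paw, or general sluggishness. We have lines similar in size, gait and everyday activity, and these responses demand little strength. A deficit that large with no other sign is unlikely.

Next we would ask whether the assay compressed a real difference. Five percent formalin is at the strong end of the usual mouse range, so a small change in sensitivity could show less clearly than at a lower dose. But second-phase responding typically occupies only a few minutes to perhaps ten of our thirty, leaving room on the clock, and analgesics still reduce it at this dose. That makes our estimate specific to this stimulus without invalidating it.

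Finally, we might have cut off a delayed response and mistaken it for a smaller one. Minutes 10–40 normally contain the peak and most of the second phase, so the knockouts would need a marked delay, which we have no particular reason to expect. Our 5-minute bins would also reveal it, as a curve still high or rising at the end.

So we should expect the ratio to track the true genotype difference in second-phase responding, within sampling error. A ratio of 0.6 would mean about 40% less pain-related responding in knockout males at this dose. We can divide the group means of each mouse's 10–40 minute total and report a Fieller or log-scale interval, as planned.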